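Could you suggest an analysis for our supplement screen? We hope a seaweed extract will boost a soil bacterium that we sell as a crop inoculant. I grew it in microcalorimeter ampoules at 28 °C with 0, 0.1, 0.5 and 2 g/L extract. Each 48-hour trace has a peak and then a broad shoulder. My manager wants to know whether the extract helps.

Judge the peak and shoulder separately, because early growth rates miss later effects and conceal opposing shifts in rate and affinity. Put heat flow P against running heat total H, then fit both stretches individually with P = r0·H·(H0 − H)/(H0 − H + Hf). H0 represents nutrient exhaustion, r0 maximal rate, and Hf half-saturation. Compute x = Hf,control/(Hf,control + Hf,extract) and y = x·r0,extract/r0,control. A phase is stimulated when y exceeds 0.5, while x below 0.5 signals poorer apparent affinity. This approach is little tested, so confirm with replicates.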